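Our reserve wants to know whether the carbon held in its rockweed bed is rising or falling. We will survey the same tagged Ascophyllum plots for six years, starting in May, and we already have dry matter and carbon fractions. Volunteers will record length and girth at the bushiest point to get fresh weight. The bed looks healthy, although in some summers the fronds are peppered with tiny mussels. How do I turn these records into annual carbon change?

Those tiny mussels could decide your answer. They thicken the bushy part of the plant, so a heavy settlement would be booked as carbon gained. Their threads also bind the fronds, which volunteers would break by teasing them apart.

Have everyone measure length (L) and the girth of all shoots 2–3 cm above the holdfast (c), at a consistent tension. Length suffices for plants of 2–10 cm, and smaller ones need only counting. Measure, harvest, clean and weigh about 200 plants from outside the plots, then fit ln(weight) = a + b ln(L × c), with a length-only fit for the small class.

Convert predictions back to weights with a log-bias correction and total them per square metre. Multiply by your dry matter and carbon fractions, then subtract each plot's previous value.

Individual weights will be noisier, but you can take the same measurement every year. Support for the mussel problem is observational, so log fouling too, and check whether apparent carbon gains follow it.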